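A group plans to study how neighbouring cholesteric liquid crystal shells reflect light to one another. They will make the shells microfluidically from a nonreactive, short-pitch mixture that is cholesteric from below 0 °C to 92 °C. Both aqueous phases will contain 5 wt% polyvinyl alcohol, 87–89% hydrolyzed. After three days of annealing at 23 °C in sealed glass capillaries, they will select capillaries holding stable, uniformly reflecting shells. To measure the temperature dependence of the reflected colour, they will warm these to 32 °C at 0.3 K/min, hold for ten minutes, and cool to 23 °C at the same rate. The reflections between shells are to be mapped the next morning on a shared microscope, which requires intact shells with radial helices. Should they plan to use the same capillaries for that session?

Reusing the capillaries is sound if the warming leaves no change that lasts until morning. The most serious lasting change would follow a phase transition, because a shell that clears and re-forms can acquire defects that take days to anneal. At 32 °C, however, this mixture remains 60 K below its clearing point. Changes in anchoring associated with the approach to that point are equally remote, and a nonreactive mixture cannot polymerize into a distorted state.

The aqueous phases also appear safe. Polyvinyl alcohol of this hydrolysis grade remains soluble at 32 °C, so it should continue to protect both interfaces and impose the tangential alignment that keeps the helices radial. Sealing prevents evaporation, and equal polymer concentrations inside and outside leave little osmotic imbalance. A rise of 9 K expands the water core by about a quarter of a percent in volume, which a fluid shell readily accommodates.

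Warmth lowers viscosity, which helps imperfections anneal but also lets the inner droplet drift faster and thin one side of the shell. Could that cause rupture? The entire cycle lasts seventy minutes, and these shells will already have survived three days. Even a doubling of the drainage rate throughout would add only about an hour of equivalent ageing, much less than the overnight wait itself.

The pitch may change with temperature, and a confined helix can lag in recovering its original number of turns. With slow ramps and a night at 23 °C, any residue should be slight, and it would shift the colour a little without turning the helix axis away from the radial direction. The mapping requirements would still be met.

Survival of every shell cannot be guaranteed, but there is good reason to expect the population to remain intact and aligned. Reserving a separate set would consume more selected capillaries and lose the advantage of having colour measurements and reflection maps from the same shells. The group should use the same capillaries the next morning, with the protocol unchanged.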